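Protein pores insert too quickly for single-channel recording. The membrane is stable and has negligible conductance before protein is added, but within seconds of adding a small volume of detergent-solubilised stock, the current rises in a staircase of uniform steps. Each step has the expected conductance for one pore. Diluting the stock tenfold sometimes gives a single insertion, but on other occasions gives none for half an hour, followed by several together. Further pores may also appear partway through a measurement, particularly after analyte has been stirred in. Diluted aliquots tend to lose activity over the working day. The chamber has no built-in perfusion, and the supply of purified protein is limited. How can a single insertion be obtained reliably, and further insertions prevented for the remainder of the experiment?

Add very little protein close to the membrane, then exchange the solution as soon as one pore inserts. Late insertions come from protein left in the chamber, while the erratic dilutions probably reflect aggregation and adsorption as detergent falls below its critical micelle concentration (CMC).

1. Freeze single-use aliquots of concentrated stock, if it tolerates freezing. Dilute just before use in low-binding tubes, using buffer with the original detergent at about twice its CMC. Check that this buffer alone leaves the membrane quiet.

2. Start at 1:100, adding 0.2 to 0.5 µL near the aperture. Stir briefly and wait five to ten minutes at 100 to 150 mV. If nothing inserts, try brief 200 mV pulses or reform the membrane before adding more.

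3. At the first step, stop stirring and drop to about 20 mV, since voltage often promotes insertion.

4. Exchange five to ten chamber volumes using two matched syringes, one filling near the bottom as the other withdraws near the top. Keep the level constant and the tubing ready beforehand. Repeated 10% pipette exchanges also work, with 30 removing about 95%.

5. Stir for a few minutes to confirm that the pore stays single before adding analyte.

If extras still appear, protein is probably already bound to the membrane or walls. Clean the chamber, lower the dose and use a smaller aperture.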